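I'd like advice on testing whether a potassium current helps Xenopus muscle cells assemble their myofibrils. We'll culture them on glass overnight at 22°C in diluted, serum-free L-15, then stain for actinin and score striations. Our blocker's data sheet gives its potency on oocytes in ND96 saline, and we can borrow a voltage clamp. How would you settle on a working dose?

Look at the conditions attached to that potency figure. A number obtained in plain salts needn't hold in a nutrient mixture, where a compound may be less available or less stable. Should that happen in L-15, you could get normal striations from underdosed cells and conclude that the current is irrelevant.

I can't say that it will with your drug at 22°C. But at 37°C a blocker can lose much of its action within minutes in serum-free medium, for reasons still unclear, so I'd choose by measurement.

Span the data sheet's blocking dose to a few dozen times that. Compare each concentration in fresh saline, after 15 minutes in your diluted L-15, and after a night on the cultures. Apply these to clamped muscle cells, with drug-free medium as the reference. Build your series to include a dose whose overnight sample still blocks strongly, and trust normal striations as a negative only there.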